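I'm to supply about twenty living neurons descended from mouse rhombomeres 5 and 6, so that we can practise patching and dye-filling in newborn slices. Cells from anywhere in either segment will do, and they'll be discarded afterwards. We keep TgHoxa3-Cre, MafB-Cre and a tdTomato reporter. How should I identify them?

I'd be letting a label stand for a whole population, and labels can skip members. With mixed plasmids, for instance, many cells showing one reporter don't express the rest, so assumed coverage misleads.

TgHoxa3-Cre does skip some: it misses caudal r6, which MafB-Cre covers. That would bite if I called dark cells non-r5/r6, or treated bright ones as the entire lineage. But I need only twenty members, from any part. Caudal r6 neurons will sit unlabelled in my slices without making the labelled ones any less suitable.

I'll make the ordinary TgHoxa3-Cre reporter cross, cut slices through the labelled region and patch red neurons. No second driver or boundary map is needed.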